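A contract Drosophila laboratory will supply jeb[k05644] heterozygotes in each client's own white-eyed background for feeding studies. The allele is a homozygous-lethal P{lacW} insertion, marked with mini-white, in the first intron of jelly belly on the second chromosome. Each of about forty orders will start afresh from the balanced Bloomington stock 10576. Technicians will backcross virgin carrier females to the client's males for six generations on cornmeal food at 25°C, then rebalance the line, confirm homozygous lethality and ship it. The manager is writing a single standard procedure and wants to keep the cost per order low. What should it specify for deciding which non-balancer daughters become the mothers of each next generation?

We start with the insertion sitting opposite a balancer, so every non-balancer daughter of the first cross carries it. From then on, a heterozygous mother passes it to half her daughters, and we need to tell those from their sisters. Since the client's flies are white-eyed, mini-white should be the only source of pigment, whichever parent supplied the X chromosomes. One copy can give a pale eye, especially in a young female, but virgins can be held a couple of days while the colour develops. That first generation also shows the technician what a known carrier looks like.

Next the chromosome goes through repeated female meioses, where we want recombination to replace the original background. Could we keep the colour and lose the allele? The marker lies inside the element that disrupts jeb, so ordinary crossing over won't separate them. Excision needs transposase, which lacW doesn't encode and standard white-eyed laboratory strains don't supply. But what if the chromosome carried two marked elements? Our first-generation flies would show their combined colour, making them a misleading reference. Later meioses would separate the two, and we could follow the wrong one while still seeing pigment. Lethality would expose that only if the stray insertion were viable. We can find out cheaply by breeding each shade separately once and running PCR from the element into flanking jeb sequence.

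We couldn't reason our way to the result, but experimental evidence, though sparse, indicates that this stock carries a second P{lacW}, and it too is homozygous lethal. The red-eyed derivative lacks the jeb insertion, and the orange-eyed one has it. That is a peculiarity of this stock, with no general rule that paler is correct.

We should start with non-balancer virgins, then choose only orange-eyed daughters once the shades split, because red-eyed mothers risk carrying the wrong insertion. Technicians should score flies at a matched age, and we should confirm the orange line by jeb junction PCR on the first order.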